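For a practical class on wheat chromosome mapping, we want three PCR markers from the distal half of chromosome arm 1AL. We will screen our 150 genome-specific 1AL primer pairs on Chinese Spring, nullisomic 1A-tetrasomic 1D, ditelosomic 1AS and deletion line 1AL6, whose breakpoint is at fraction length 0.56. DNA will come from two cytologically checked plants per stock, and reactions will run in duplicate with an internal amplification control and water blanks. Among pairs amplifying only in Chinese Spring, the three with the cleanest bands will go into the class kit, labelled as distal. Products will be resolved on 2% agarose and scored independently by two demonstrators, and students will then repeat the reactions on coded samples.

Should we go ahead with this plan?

The selection logic holds together. Failure in the nullisomic-tetrasomic assigns a product to 1A, failure in ditelosomic 1AS assigns it to the long arm, and failure in 1AL6 places it beyond the breakpoint. Since that line retains the proximal 56% of the arm, the missing segment lies wholly within the distal half. You will pass over markers between 0.50 and 0.56, but with 150 pairs and only three needed, that hardly matters.

Mapping by absence always carries the risk that a failed reaction looks like a deletion, and choosing the cleanest patterns could favour such failures. Here the internal control, duplicate reactions and two plants per stock make that improbable. Amplification from 1B or 1D would leave a band in the nullisomic-tetrasomic and disqualify the pair, while a plant carrying an intact 1A would tend to cost you candidates without mislabelling any. Agarose is quite sufficient for scoring presence and absence.

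The subtler possibility is that 1AL6 has lost more than its name implies. An extra deletion on another chromosome would not fool you, because the other stocks tie each marker to 1AL. A small hidden deletion in the proximal part of the same arm could, and cytology might miss it. However, nothing you describe points to one, and it would probably contain very few of your markers compared with the missing 44% of the arm. The breakpoint is also a cytological estimate, but there is some room between 0.56 and the midpoint. For a teaching kit, I would not obtain another deletion line to remove those small doubts.

Yes, go ahead as planned. Put the three cleanest pairs that amplify only in Chinese Spring into the kit, label them as distal, and let the students repeat them on the coded samples.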